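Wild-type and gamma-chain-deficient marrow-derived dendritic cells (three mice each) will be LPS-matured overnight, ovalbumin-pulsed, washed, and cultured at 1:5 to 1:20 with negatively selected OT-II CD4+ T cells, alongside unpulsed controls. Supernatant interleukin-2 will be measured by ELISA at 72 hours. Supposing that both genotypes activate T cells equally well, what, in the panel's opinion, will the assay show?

Interleukin-2 at 72 hours reflects secretion minus consumption, and the gamma-chain is part of its receptor. Wild-type dendritic cells might therefore remove cytokine that deficient cells leave behind. To matter, their uptake would have to rival that of the T cells. They are outnumbered five- to twentyfold and express little receptor beta-chain, whereas activated OT-II cells carry abundant high-affinity receptor in both cultures. Any bias should be small.

The preparation could also contribute. LPS induces some dendritic-cell interleukin-2, but mainly early, and washing removes it along with free LPS and ovalbumin. Endotoxin in the ovalbumin adds little after deliberate maturation. Negative selection leaves the T-cell receptor and CD4 unengaged, and unpulsed controls would reveal background secretion.

If interleukin-4 is used to grow the marrow cells, the genotypes could respond differently because its type I receptor uses the gamma-chain. However, that would matter through altered stimulatory capacity, which is stipulated to be equal.

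The assay should therefore show similar interleukin-2 concentrations for the two genotypes at each ratio, well above the low unpulsed values. Concentrations will probably be higher at 1:5 than at 1:20, although T-cell consumption may flatten that relationship in both groups.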